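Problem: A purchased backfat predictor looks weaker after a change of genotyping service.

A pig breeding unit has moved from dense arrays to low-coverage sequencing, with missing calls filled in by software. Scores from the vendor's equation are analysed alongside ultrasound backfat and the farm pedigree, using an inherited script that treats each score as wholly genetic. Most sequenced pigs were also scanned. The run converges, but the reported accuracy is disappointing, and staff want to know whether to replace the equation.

Likely cause: Sparse reads and imputation introduce errors that do not pass from parent to offspring. With no residual for the score, the script books these as genetic variance, enlarging the denominator of the genetic correlation used as accuracy.

Check: Run a pedigree animal model on the scores alone, with a mean and a free residual. Repeat for each equation in use, because each weights the poorly called markers differently. Where heritability falls clearly below one, inspect imputation quality, sample labels and recorded sires.

Remedy: Rerun the two-trait REML analysis with unstructured genetic and residual matrices. Start the score's residual at 5% or more of its variance. Include the residual covariance, since pigs have both measurements and pedigree mistakes can make it positive. Omitting it could then overstate accuracy. Recalculate the genetic correlation and record it with score heritability and both standard errors. Restore the constraint only if the score's residual converges to zero.

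Limits: Algebra suggests that the constraint costs about a fifth of the accuracy at a heritability near two-thirds. This is not well tested, so compare both runs. Freeing residuals cannot rescue bad genotypes or an equation unsuited to the line.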